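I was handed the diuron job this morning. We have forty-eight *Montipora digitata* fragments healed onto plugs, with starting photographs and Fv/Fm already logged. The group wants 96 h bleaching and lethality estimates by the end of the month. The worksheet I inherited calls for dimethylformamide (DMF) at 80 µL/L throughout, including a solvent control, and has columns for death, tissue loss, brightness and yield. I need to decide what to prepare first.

The worksheet has no column for mesenterial filament ejection. DMF can cause that below the usual 100 µL/L cap, while our four endpoints can miss the stress at fifteen times the cap. My control could falsely reassure me.

I'll therefore stir excess diuron into seawater in glass for at least 48 h at test temperature, settle it for an hour, and dilute the clear central 80%, verifying concentrations analytically. If I'm forced back to DMF, I'll score ejection in seawater and solvent controls myself, since the evidence covers only one clone.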